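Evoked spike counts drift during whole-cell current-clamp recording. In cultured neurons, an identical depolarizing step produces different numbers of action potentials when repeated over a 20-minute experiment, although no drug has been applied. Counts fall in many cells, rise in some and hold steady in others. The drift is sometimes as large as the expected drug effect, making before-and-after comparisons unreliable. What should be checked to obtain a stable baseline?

Check first whether the membrane potential before each step is drifting, since a few millivolts either way can change the count. Plot it against time alongside spike count, input resistance and access resistance to see which changes together.

1. If counts follow membrane potential, hold it at a fixed value, such as -65 mV, with bias current. Check the electrode offset afterwards, and rechloride the wires if it exceeds 2 to 3 mV.
2. If access rises or the cell becomes leaky, the recording is deteriorating. Rebalance the bridge regularly, and reject cells with access above 25 MΩ or changing by over 20%.
3. If firing changes despite steady voltage and access, suspect dialysis. Use fresh, cold internal with 4 mM MgATP, 0.3 mM GTP and 10 mM phosphocreatine. Perforated patch is the fallback.
4. If counts jump with synaptic activity, add 10 µM NBQX, 50 µM D-AP5 and 10 µM gabazine.
5. If drift follows perfusion or repeated stimulation, stabilize flow and temperature, match bath osmolarity to the culture medium, and leave 10 to 20 seconds between steps.

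Wait five to ten minutes after break-in. Approaching and sealing can mechanically raise excitability for a few minutes and may contribute to an early fall, so restart the wait if you patch a neighbor. Use about twice rheobase, where counts are less sensitive, and require five stable minutes before adding drug. Interleave time-matched vehicle recordings so that any remaining drift can be separated from the drug effect.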